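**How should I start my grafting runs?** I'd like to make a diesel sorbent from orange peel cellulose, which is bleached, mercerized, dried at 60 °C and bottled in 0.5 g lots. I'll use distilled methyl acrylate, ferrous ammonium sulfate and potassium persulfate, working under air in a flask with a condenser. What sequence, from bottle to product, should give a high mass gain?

**Best answer.** Most people will warn you about oxygen, but with this initiator in a flask under a condenser, excluding it brings no improvement.

I'd look at the fact that your reactive sites lie inside something that has been dried. A reagent that can't get to its target gives the same result as one that can't react with it. Yeast carrying a suitable plant enzyme, for example, can fail to convert the herbicide nicosulfuron, probably because little gets in, while membranes taken from broken cells do the job.

Your monomer and initiator face a comparable obstacle, since drying probably shuts the fiber's pores. Used straight from the bottle, it would gain only a few percent, too little for a sorbent, and you might waste weeks on degassing.

Reswell it first, which can bring grafting above 80%. Stir each lot slowly in 100 mL of water for 24 hours at room temperature, and leave it in that water. In a fume hood, warm to 40 °C and add equimolar iron and persulfate, trying a few millimolar initially. After 10–15 minutes, slowly add monomer to 0.24 mol/L and hold at 55–65 °C for two hours. Wash, Soxhlet-extract with acetone for 72 hours, and dry before weighing.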